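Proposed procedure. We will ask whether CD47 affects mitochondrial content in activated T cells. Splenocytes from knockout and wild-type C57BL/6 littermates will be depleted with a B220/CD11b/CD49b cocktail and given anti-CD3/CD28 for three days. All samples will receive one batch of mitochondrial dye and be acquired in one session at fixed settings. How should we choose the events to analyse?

Reviewer's comments. Day-to-day variation in dye brightness is the obvious concern, but a single batch and session deal with it.

Less secure is the assumption that a removal step leaves its targets absent when the measurement matters. Survivors keep functioning, and their contribution gets attributed to something else. Fly neurons given a death gene are almost gone in adults, yet much of their material persists through development, possibly still guiding neighbours. A check at one stage says little about another.

This cocktail leaves behind immature NK cells that express none of its three targets. CD47-deficient spleens supply more of them, and they divide during stimulation, more in knockouts, so even an initial purity figure may mislead. Averaging over live cells could turn unequal mixtures into a mitochondrial phenotype, with its direction depending on how brightly the NK cells stain. Please add these steps.

1. Sample every fresh preparation, block Fc receptors, and stain for viability, CD3, CD4, CD8 and NK1.1.
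2. Compare the genotypes' CD3−CD4−CD8− NK1.1+ percentages, placing the gate with whole spleen.
3. Repeat the panel on day three. Since CD3 falls with activation, analyse NK1.1-negative CD4+ and CD8+ events.
4. Confirm any difference with cells sorted before culture, because gating cannot remove NK effects on T-cell metabolism.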